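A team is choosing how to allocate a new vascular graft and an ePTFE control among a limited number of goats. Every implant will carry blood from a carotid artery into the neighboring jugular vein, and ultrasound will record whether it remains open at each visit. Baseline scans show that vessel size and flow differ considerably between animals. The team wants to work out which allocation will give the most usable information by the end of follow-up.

Most people would first put one material on each side, since pairing cancels differences between goats. But consider how each observation is produced.

A final reading requires a living goat, which requires venous drainage from its head. Either material can thicken the vein lining near the anastomosis. With one graft, a healthy jugular remains. With two, both outlets can narrow within about a month, and if collaterals cannot compensate, the brain swells and both readings are lost.

If a fraction p of N goats is lost, N(1 − p) pairs remain. Obtaining n pairs therefore takes n/(1 − p) goats, or 1.5n with a provisional p of one third. Because the losses remove badly stenosed grafts, patency among survivors is also inflated, so count every implant.

It follows that you should assign one graft per goat at random and spare the other jugular. Where pairing is unavoidable, image both veins weekly and take bilateral narrowing promptly to the veterinarian as a danger to the brain. Laboratories report mixed experience, so estimate p from a small initial group followed past four weeks.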